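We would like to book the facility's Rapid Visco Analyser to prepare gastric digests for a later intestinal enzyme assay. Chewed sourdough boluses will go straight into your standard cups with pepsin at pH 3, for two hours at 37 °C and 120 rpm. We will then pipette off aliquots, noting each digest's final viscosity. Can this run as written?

Your aliquots need to represent the whole cup, yet the solids start out in one cohesive piece. Stirring can push such a piece around without dispersing it, probably because smooth walls put nothing in its path.

If the sourdough travels with our paddle, your pipette may collect mostly liquid and leave much of the bread behind. The accompanying viscosity would be unreliable too, in an unknown direction.

Please make one change. We should keep our standard paddle but fit three vertical plastic baffles (1 × 1 × 50 mm, 120° apart) to the cup wall, closing the clearance to about 1 mm. Keep the unsmoothed, second-by-second trace, as its short spikes probably reflect fragments catching and will show qualitatively how breakup proceeds. Book one extra run first, so that we can look for a riding lump and wet-sieve the neutralised digest.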